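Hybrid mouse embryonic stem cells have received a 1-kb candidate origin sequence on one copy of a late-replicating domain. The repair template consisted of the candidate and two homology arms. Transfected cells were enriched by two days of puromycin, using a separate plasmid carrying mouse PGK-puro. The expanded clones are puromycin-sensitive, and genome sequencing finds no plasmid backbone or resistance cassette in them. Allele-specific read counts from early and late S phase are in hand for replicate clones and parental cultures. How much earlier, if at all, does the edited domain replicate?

The calculation follows from listing what contributes to the counts.

1. Newly made DNA is collected from early and late S-phase cells. The sooner a segment replicates, the more of its reads fall in the early sample. After normalizing for library size, define T = log2(early/late) for each allele in each 50-kb bin.

2. The two alleles share a nucleus and a cell sort, so their difference, D = T(target allele) − T(homolog), largely cancels influences common to both.

3. Homologs need not replicate together even before editing. Call their natural difference h, so that D(parent) = h, apart from noise.

4. Editing adds the effect of the candidate, c, and that of any marker residing beside it, m. As simple bookkeeping, D(clone) = h + c + m.

5. Subtraction gives the advance, A = D(clone) − D(parent) = c + m. The arithmetic alone cannot separate candidate from marker.

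6. Now ask whether m exists. It arises when an integrated marker alters its domain, probably through transcriptional elongation. A retained mouse PGK cassette can do this at a silent late site, which is why a permanent marker calls for human PGK, a short terminated transcript and a cassette-only control. In these clones, however, mouse PGK was on a separate plasmid that has been lost, as the drug sensitivity and sequencing show. Thus m = 0 and A = c.

The usual comparison with the parent is therefore correct, and changing the promoter would gain nothing. Calculate A for every biological replicate, test individual bins against replicate variation, and average across the domain. A reproducibly positive value means that inserting the candidate made the domain replicate earlier. If A is near zero and the region is very late, use multi-fraction Repli-seq before ruling out a small shift.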